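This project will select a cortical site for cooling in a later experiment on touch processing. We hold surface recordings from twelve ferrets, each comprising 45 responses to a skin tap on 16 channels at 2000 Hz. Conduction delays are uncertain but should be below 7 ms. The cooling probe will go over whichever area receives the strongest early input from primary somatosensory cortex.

We will fit a General Linear Kalman Filter to each trial individually and rank candidate sites by trial-averaged connectivity. A pooled fit at this rate with standard constants risks spurious pathways that would misplace the probe. Fit statistics cannot expose that error and will not guide selection.

Models will have 14 lags, with both adaptation constants at 0.03. Lag coefficients will be transformed as A(f,t) = I − Σ_r A_r(t)exp(−2πifr/2000). Flow from j to k will be scored as |A_kj|²/Σ_m|A_km|² and averaged over trials and a prespecified band. Because individual fits respond late, ranking will use the estimated outflow peak, provided its latency is physiologically reasonable.

Before ranking, primary somatosensory cortex must emerge as the driver. Its peak summed outflow minus the runner-up's must have a positive lower 95% bootstrap limit across ferrets. The chosen recipient must also receive more flow than equidistant control sites.

Since the settings are only lightly validated, we will repeat the analysis at orders 12 and 16 and constants 0.02 and 0.05, deferring placement if the winner changes.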